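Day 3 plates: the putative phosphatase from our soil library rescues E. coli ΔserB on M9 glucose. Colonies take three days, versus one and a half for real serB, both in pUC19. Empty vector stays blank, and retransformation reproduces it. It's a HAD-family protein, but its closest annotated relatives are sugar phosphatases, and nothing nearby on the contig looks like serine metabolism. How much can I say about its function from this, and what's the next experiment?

You can say it complements ΔserB in multicopy, which strongly suggests it can dephosphorylate phosphoserine. My bet is a side activity of a sugar phosphatase, since HAD enzymes are often promiscuous and pUC19 can supply enough of a poor catalyst to rescue. Colony timing doesn't measure catalytic efficiency, and the gene context says little because serB often stands alone.

Next, purify it and compare substrates:

- Screen phosphoserine, phosphothreonine, several sugar phosphates (including its relatives' substrates) and a nucleotide at 1 mM in 50 mM HEPES pH 7.5 with 5 mM MgCl₂.
- Measure phosphate with malachite green, using phosphate-free buffers, no-enzyme blanks and SerB as the benchmark.
- Determine kcat/Km for phosphoserine and the best hits. A strong preference for a sugar supports promiscuity, while efficient, selective phosphoserine hydrolysis supports a real phosphoserine phosphatase.
- Mutate the nucleophilic aspartate to alanine. This should abolish both rescue and activity, and it controls for contaminating host phosphatases.

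If your clone carries other ORFs, first confirm that this one rescues alone. If purification stalls, compare it with serB on a low-copy vector, where loss of rescue would point to weak activity or poor expression.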